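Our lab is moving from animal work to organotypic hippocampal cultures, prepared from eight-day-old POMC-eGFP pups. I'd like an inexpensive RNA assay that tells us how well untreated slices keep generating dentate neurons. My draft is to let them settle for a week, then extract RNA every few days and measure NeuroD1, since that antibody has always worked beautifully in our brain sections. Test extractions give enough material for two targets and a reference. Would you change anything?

Make DCX and Hes5 your two targets. NeuroD1 identifies differentiating progenitors in your brain sections, but that specificity does not carry over to homogenized cultures. The transcript can sit at baseline for a fortnight even though the supply of new granule cells has shrunk by around 90%. Do not count on multiplying glia to dilute it, either. DCX and Hes5 do go down with neurogenesis in untreated slices.

Next, move your baseline to the day of dissection. By the end of a settling week, most of the change has already happened. Take fresh slices as day 0, followed by harvests near days 1, 3, 7 and 15, combining four to six slices per tube.

Work out ΔCt = Ct(target) − Ct(reference) for every tube. The percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt), so a rise of one cycle means half is left. That is roughly what both genes should show on day 3, before they sink to 20–30%. The supporting evidence is narrow, and your age and medium may shift those values. They are also milder than the true neuronal loss and cannot be turned into production rates.

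Use your reporter to test the assay. Photograph sister slices daily at one fixed exposure, subtract background, and keep only transcripts that decline when the fluorescence does.

Then exclude other reasons for a fading signal. Slices that have never been imaged will reveal bleaching, freshly dissected pups of matching age will reveal ordinary development, and activated caspase-3 staining will reveal dying progenitors.

Finally, repeat the validation whenever you introduce a compound. Indomethacin can raise the reporter while lowering DCX, and P2Y12 blockade can sustain DCX without sustaining the reporter. Believe a rescue only after counting newly born neurons, for example with BrdU and Prox1.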